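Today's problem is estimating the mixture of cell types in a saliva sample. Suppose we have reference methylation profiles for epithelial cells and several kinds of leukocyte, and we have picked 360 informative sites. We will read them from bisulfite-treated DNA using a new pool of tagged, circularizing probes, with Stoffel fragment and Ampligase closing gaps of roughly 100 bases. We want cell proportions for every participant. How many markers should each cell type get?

Each useful read begins when a probe lands, polymerase copies the gap, and ligase closes the circle. But probes also form empty and chimeric products, which amplify too and tell you nothing about cell type.

You might add nucleotide to approach the polymerase's Km. Yet faster synthesis need not favor correct circles, and more dNTP can leave fewer inserts. The mechanism is unsettled. So begin at 5–50 nM and allow 16 hours at 50 °C. Even 5 nM in 25 µL supplies dozens of times what this panel could consume on 100 ng of DNA.

This doesn't hold in every lab, so test it. Cross 5, 50 and 500 nM with 50 and 53 °C, and sequence all six libraries, since concentration also counts empty circles. Shortlist those rich in inserts, then pick whichever covers the most targets.

Now we can allocate markers. Expect to lose about half of an unbalanced panel, so give each cell type roughly twice what it needs. Confirm that enough survive for each, collapse duplicates, and only then estimate proportions.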